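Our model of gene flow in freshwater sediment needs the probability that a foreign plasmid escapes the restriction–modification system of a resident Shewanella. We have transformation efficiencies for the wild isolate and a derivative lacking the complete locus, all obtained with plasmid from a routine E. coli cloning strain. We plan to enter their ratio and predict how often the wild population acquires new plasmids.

A colony appears when a plasmid enters, escapes this system and survives everything else. Call the entry yield a and the two survival probabilities p and q. Then

E(wild) = a × p × q, and E(deletion) = a × q′.

Your ratio therefore equals p × q/q′, which is p only if q′ = q. However, removing the methyltransferase can switch on a nuclease that targets methylated plasmid. If this makes q′ ten times smaller than q, your escape probability is ten times too high, and the model overpredicts acquisition.

A strain lacking only endonuclease activity keeps its methylation, so its efficiency is a × q. It follows that

p = E(wild)/E(endonuclease-only).

Measure this with unprotected plasmid, calculate its interval on the log scale, and run the model at both limits. Plasmid from the wild isolate should give p near one.

Whether q often changes is unknown, so check your derivative. Compare plasmid grown in it with plasmid grown in the wild isolate, then restore the methyltransferase alone beside an empty-vector control. Poor acceptance of methylated plasmid, relieved by restoration, means that your original ratio should be discarded.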